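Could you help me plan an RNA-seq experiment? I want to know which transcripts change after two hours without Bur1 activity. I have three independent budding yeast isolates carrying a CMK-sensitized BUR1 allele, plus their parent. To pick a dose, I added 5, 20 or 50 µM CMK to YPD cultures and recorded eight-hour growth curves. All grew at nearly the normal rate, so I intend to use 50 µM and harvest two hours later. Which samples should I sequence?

First establish that Bur1 will stay inhibited for those two hours. After one dose in liquid, substrate phosphorylation can drop within 15 minutes and be partly back by 60–90 minutes, about one cell cycle. Your curves may mostly reflect recovering cells, and your libraries could too. Raising a single dose to 50 µM is unlikely to solve that.

1. Choose your isolate on plates, where inhibition can block growth for days. Add 10 mM CMK at 1:1,000 to cooled YPD agar to give 10 µM. Pour 0.1% DMSO plates as controls.
2. Bring the isolates and parent to equal density. Spot threefold dilutions on both media, far enough to give single colonies, and photograph daily for two to three days at 30°C.
3. Score colony size and the last dilution that grows against each strain's own DMSO control, since the mutations alone can weaken Bur1. Choose an isolate that grows on DMSO and barely or not at all on CMK. The parent should grow equally on both.
4. Find its window in liquid. Give log-phase cells 20 µM CMK and sample at 0, 15, 30, 60 and 90 minutes. Immunoblot for Rpb1 linker phosphorylation, which reports Bur1 more specifically than serine 2 of the C-terminal repeats.
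5. Pilot the two-hour treatment with fresh CMK every 20–30 minutes. Check by blot that phosphorylation stays low just before each dose and at harvest.
6. Sequence replicate cultures of the isolate and parent, each given CMK or matching DMSO on the same schedule. Harvest at 15 minutes, and also at two hours if redosing held. The treated parent reveals effects of the drug unrelated to the sensitized kinase.

Support for redosing is only qualitative, and other labs have had mixed results with these assays. Save protein from every harvest and confirm inhibition before paying for libraries.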